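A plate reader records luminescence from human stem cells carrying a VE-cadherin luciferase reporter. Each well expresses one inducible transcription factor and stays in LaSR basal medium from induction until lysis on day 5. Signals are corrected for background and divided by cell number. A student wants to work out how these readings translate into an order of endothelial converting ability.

Signal per cell is roughly b × p, where b is the brightness of a converted cell and p is the fraction converted. That fraction depends on factor f, medium m and handling h, so this plate measures only p(f, LaSR, unpassaged).

If culture conditions scaled all factors equally, they would cancel in a ratio. They need not. Unpassaged ETV2 cultures can rise from about one-third conversion to near completion in plain DMEM/F12, whereas SOX17 can gain about tenfold from replating without added growth factors. No normalization can supply these missing values, so m and h must both be varied.

Induce every factor in LaSR basal, mTeSR and plain DMEM/F12, with other additions fixed. In each, leave one set alone and replate another on day 2, using Accutase, laminin-511 fragment, about 18,000 cells/cm², 5 µM Y-27632 and continued doxycycline. Subtract matched uninduced signals, then calculate:

Score(f) = highest mean signal per cell among the six conditions.

Confirm by staining, since b may vary. Repeat in another line, because the replating effect is known mainly from one.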